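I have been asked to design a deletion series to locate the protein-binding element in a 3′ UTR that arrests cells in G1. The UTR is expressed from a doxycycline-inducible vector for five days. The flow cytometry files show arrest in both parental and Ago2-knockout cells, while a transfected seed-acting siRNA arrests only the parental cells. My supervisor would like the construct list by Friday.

Before I draw any deletions, what tells me there is a protein-binding element? The plan assumes that RNA interference has been excluded. But the siRNA was transfected, and our UTR is expressed. Losing Ago2 can stop a transfected siRNA and leave expressed shRNAs working, perhaps through other Argonautes. I could end up mapping the source of a small RNA and calling it a binding site.

So I will first put two known seed-acting shRNAs and a scrambled hairpin into comparable inducible vectors. Both genotypes get the same selection and five-day induction. I will verify expression and score each construct against its own negative control within each genotype. Other labs' findings are mixed, so I will include the siRNA to see whether the mismatch occurs here.

If the knockout rescues the hairpins' effects but the UTR still arrests cells, I have evidence against RNAi and can proceed. If the hairpins still work, I know only that Ago2 is dispensable here. Then I would also remove Ago1 and Ago3, measure Ago4 and retest before committing to a design.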